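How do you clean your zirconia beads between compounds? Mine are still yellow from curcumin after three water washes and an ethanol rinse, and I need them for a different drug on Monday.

I'd use acetone next, followed by a short alkaline wash. Curcumin is practically insoluble in water, and a quick ethanol rinse won't shift material pressed onto the beads. Cover them with two or three bed volumes of acetone, sonicate or swirl for 10 to 15 minutes in a fume hood, and repeat with fresh solvent until it stays colourless.

Rinse with water, then soak in 0.1 M sodium hydroxide for about 30 minutes. Any remaining curcumin turns orange or red and dissolves, so this doubles as a test. Follow with warm laboratory detergent to remove stabiliser residues, rinse with purified water until the pH matches the incoming water, and finish with ethanol. Let the solvent evaporate before drying at 60 to 80 °C. Avoid long autoclaving or hot, wet storage, which can weaken yttria-stabilised zirconia.

If the colour persists, run the beads in the mill with dilute detergent for 10 to 15 minutes, since they scrub each other better than any soak. This also cleans the chamber. Check the seals, screen and plastic parts separately, because they hold curcumin stubbornly and may not tolerate acetone.

To confirm they're clean, sonicate a sample in a little ethanol and read the extract near 425 nm against a solvent blank. Compare them with unused beads too, as some zirconia is naturally cream and ceria-stabilised grades can be distinctly yellow or brown. Then mill your next vehicle without drug and check that by UV or HPLC. If both blanks are clean, a faint tint is no reason to reject them.

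Do this before the weekend so they have time to dry. If colour keeps leaching, or Monday's drug is for sensitive cell or fluorescence work, use fresh beads and keep these for curcumin. For future changeovers, wash before the slurry dries, starting with water and then a good solvent for that drug.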